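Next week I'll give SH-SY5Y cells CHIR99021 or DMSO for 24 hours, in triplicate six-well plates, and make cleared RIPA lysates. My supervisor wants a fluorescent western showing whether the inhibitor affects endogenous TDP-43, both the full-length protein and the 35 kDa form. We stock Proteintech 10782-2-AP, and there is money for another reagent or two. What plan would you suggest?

Get Abcam ab57105 and run it against your stock antibody on identical DMSO, inhibitor and TDP-43 knockdown lanes, viewing both overexposed. Both detect full-length protein, but yours does not reliably catch the faint fragment that ab57105 shows. Expect this treatment to cut that band by more than half without clearly changing full-length protein, so you could miss the effect entirely.

Your own comparison decides, because evidence is limited and results vary by lab. Choose an antibody whose band drops with knockdown and stays measurable after treatment. Failing that, report "undetected", not "absent".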